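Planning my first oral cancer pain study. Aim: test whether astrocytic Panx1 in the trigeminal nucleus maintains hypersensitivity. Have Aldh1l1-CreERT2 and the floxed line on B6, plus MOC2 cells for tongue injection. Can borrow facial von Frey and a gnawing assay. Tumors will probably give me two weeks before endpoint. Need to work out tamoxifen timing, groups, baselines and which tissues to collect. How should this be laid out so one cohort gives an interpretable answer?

I'd delete first, then implant, because induction and protein loss would consume much of your two weeks. This tests whether Panx1 is required for hypersensitivity. Showing maintenance specifically needs a later experiment, such as intracisternal Panx1 blockade once pain is established.

Use four groups: Cre-positive and Cre-negative flox/flox littermates, each with tumor or vehicle injection, all given tamoxifen. Budget roughly 10 to 12 per group, balanced by sex, randomized and tested blind. Pilot a few spare mice first to confirm cell dose, timing and variability.

At about eight weeks old, give 75 mg/kg tamoxifen intraperitoneally for five days, then wait three to four weeks. Train during the last two and take two or three baselines. Inject around 20,000 MOC2 cells in 20 to 30 µl, and test around days 4, 7, 10 and 13. Make gnawing your primary outcome, since facial von Frey measures referred sensitivity, and run von Frey first. Track weight daily and measure tumors, because bulk and illness also slow gnawing.

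Collect brainstem containing trigeminal nucleus caudalis, trigeminal ganglia and tongue. Perfuse most mice for Panx1 RNAscope with an astrocyte marker, GFAP, Iba1 and tumor histology, and freeze the rest for recombination PCR. The ganglia and tongue matter because this driver can also recombine in satellite glia and tongue Schwann cells, so reduced pain could originate at either site. The extent in tongue is uncertain, so co-stain for Aldh1l1 and S100, and compare Panx1 within S100-positive nerve areas between genotypes. Axonal Panx1 will remain, so expect a partial drop at most. A positive result will need local viral deletion in astrocytes to pin it to the nucleus.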